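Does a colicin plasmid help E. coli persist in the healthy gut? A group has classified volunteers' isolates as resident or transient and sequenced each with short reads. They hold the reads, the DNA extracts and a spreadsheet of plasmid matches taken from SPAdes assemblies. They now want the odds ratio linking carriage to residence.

Let a and b count resident carriers and noncarriers, and let c and d count their transient counterparts. The odds ratio is ad/(bc).

The spreadsheet, however, records only plasmids that survived assembly. SPAdes can discard one completely, from graph and contigs alike, although the reads could reconstruct it. If this happens to x resident and y transient carriers, the calculation becomes:

(a − x)(d + y) / [(b + x)(c − y)]

Even a few misses matter when true noncarriers are scarce. The assemblies cannot reveal x or y, so these must come from the reads.

Map every apparent noncarrier's trimmed reads to its assembly combined with the plasmid. Divide covered plasmid bases by plasmid length, and median plasmid depth by median chromosomal depth. Cutoffs are unvalidated, so calibrate them on confirmed positives and negatives. Reclassify isolates with almost complete coverage at carrier-like depth. Try plasmidSPAdes for supporting sequence, without treating failure as absence, and resolve borderline isolates by PCR on the extracts. Then compute ad/(bc) from the corrected counts.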